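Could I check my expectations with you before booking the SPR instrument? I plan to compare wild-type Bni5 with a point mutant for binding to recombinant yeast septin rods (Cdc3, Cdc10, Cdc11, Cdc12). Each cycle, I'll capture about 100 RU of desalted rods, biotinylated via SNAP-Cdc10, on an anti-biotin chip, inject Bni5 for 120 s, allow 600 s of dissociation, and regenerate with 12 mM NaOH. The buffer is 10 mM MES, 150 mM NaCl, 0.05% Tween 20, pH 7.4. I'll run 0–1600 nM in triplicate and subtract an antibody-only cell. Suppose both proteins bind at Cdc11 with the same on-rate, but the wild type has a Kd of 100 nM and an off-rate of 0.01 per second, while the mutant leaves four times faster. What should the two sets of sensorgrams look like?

Your numbers give a shared on-rate of 10⁵ M⁻¹ s⁻¹, so the mutant has an off-rate of 0.04 per second and a Kd of 400 nM. With two sites for roughly 50 kDa Bni5 on a roughly 420 kDa rod, the maximum response is about 25 RU, which is measurable and low enough to make transport limitation unlikely.

Rods held through Cdc10 could shed terminal Cdc11, but septin complexes survive lengthy purification, and you capture fresh ones each cycle. Substantial loss within minutes is unlikely, and modest loss would shrink both sets of curves similarly. MES buffers weakly at pH 7.4, but continuous flow should clear the NaOH, provided you let the baseline settle.

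Expect the wild type to approach about 50%, 80% and 94% of maximum at 100, 400 and 1600 nM, against 20%, 50% and 80% for the mutant. Initial slopes will match at each concentration, but the mutant will level off sooner and lower. At 100 nM, the wild type reaches only about 90% of its plateau in 120 s, so use a global kinetic fit. The clearest difference will be dissociation, with half-lives of about 69 s and 17 s. Both will return essentially to baseline within 600 s.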